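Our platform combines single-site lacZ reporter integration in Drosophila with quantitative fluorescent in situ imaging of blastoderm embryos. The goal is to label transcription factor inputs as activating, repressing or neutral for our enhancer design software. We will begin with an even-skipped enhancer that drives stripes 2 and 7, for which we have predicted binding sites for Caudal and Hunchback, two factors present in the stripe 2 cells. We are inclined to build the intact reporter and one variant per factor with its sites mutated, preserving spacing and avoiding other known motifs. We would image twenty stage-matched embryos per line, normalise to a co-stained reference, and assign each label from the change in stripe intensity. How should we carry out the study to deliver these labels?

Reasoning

Stripe intensity here reflects lacZ transcript abundance relative to a reference. A shared integration site removes position differences, and stage matching with normalisation handles much of the imaging variation. With twenty embryos and, say, 20% scatter, the standard error of a difference would be about 6%, so substantial effects should be visible. Mutagenesis could accidentally disturb other sites, but preserving spacing and avoiding known motifs is a reasonable defence.

I am less comfortable with moving from a dimmer stripe to the label "activating". A single mutation shows what a factor contributes while all the other inputs remain. Expression would fall if Caudal activated transcription itself, but it would also fall if Caudal merely stopped a neighbouring repressor from working. Hunchback makes this a concrete possibility, because it can repress or activate depending on context, and it represses the separate even-skipped enhancer for stripes 3 and 7.

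Suppose Hunchback represses here and Caudal holds it in check in stripe 2. Removing Caudal sites would release that repression and weaken the stripe, so Caudal would be labelled activating. Removing Hunchback sites might change little, since it was already restrained, so it would be labelled neutral. Both measurements would be reproducible, yet the software would add Caudal sites expecting activation and treat Hunchback sites as harmless. More embryos could not fix that.

Removing both sets of sites separates the explanations. If Caudal activates independently, losing it should still reduce expression when Hunchback sites are absent. If it counteracts Hunchback, the double mutant should recover towards the Hunchback-only mutant's level. I think such dependence is quite plausible, though not certain.

My recommendation is to build four lines from the outset: intact, each single mutant and the double mutant. Image them as proposed, score stripes 2 and 7 separately, and estimate each factor's effect with and without the other's sites. Assign a simple label only where those effects agree, and otherwise give the software a conditional rule.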